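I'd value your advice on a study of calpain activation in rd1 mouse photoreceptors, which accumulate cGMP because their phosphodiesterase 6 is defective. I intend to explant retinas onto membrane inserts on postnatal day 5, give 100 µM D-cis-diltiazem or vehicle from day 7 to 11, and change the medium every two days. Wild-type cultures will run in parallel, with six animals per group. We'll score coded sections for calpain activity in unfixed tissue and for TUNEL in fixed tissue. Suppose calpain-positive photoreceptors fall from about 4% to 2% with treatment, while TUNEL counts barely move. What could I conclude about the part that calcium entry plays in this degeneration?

You could conclude that diltiazem-sensitive calcium entry contributes to calpain activation, but that reducing it this far does not measurably reduce cell death at day 11.

D-cis-diltiazem mainly blocks L-type calcium channels, and calpain requires calcium, so halving the positive cells fits its expected action. Could it instead be lowering cGMP synthesis and removing the original trigger? It is not a recognised guanylate cyclase inhibitor, and lowering photoreceptor calcium would, if anything, stimulate the cyclase through its activating proteins. Substantially relieving the cGMP excess should also reduce TUNEL counts, which barely move. I would set that explanation aside.

The unchanged death count does not make calcium irrelevant. Half the calpain-positive count remains, and this isomer is a poor blocker of the cGMP-gated channels, which can continue admitting calcium. Death could be sustained by that remaining influx or by other cGMP-dependent routes, such as protein kinase G. Report a partial dependence of calpain activation on calcium entry, without detectable protection, giving confidence intervals with the animal as the unit.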